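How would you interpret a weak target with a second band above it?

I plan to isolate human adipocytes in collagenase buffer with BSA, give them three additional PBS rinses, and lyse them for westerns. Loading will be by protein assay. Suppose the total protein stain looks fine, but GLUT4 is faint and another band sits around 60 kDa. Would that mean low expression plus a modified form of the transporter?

Neither conclusion would be safe. Albumin can stay with these cells through three additional rinses. Both the assay and the stain count it as sample, so a convincing lane may hold too little adipocyte protein and make expression look low.

Some antibody pairs also give a false band near 60 kDa when albumin is present, probably through nonspecific binding.

Run your lysate alongside 0.03–3 µg of purified BSA. Image total protein, probe for GLUT4, and probe a duplicate strip for BSA. Your protocol can stand if albumin makes up no more than a few percent of the load and pure BSA gives no GLUT4 signal. If pure BSA does give a band, try a different primary or secondary. For heavily contaminated preparations, more washing or actin normalization is worth trying, but neither is a proven fix.

Since your cells are only going to be lysed, leave BSA out of the digestion as well as the rinses. Yield seems to hold up, on limited evidence, so check recovery and cell integrity the first time.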